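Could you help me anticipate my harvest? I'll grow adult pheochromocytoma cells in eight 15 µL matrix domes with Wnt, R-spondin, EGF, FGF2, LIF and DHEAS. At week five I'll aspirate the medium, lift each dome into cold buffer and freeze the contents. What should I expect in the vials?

You are collecting from a single location, which underrepresents anything that accumulates elsewhere. Chemists extracting bacterial surfactants can recover little in their solvent, probably because product is trapped in a layer beneath it.

Your domes are that solvent, and the surrounding floor is the overlooked layer. Organoids can emerge there from about day 14, while cells inside form a web that contracts into a dense cluster. Your vials might hold mainly clusters, mislabelled as organoids.

Scan whole wells weekly, and check removed medium at every feed. At harvest, keep the medium and rinse organoids off the floor before dissolving the domes. Label clusters separately, then rescan for anything left behind. Thaw a test vial too, because recovery after freezing is unproven.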